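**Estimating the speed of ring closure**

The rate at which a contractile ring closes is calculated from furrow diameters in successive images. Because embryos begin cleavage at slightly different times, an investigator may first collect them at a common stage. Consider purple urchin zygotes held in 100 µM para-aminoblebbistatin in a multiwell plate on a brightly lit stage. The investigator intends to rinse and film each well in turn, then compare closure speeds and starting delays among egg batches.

Both quantities depend on knowing when inhibition ended, and here that may precede the rinse. Intense white fiber-optic light can overcome the block in 5–7 minutes, although the inhibitor is generally regarded as photostable. Waiting wells may thus begin or even finish cleavage early. Delays would look too short, and speeds would be measured over different phases of closure.

Store each batch in its own dark container. Once solvent controls have divided, withdraw a small sample and confirm arrest with a dim photograph. The lamps can then replace the rinse: illuminate at maximum brightness for 5–7 minutes, filming from the moment they come on and continuing through closure. Measure delay from that moment, and calculate circumferential speed as π times the decrease in diameter per minute during steady constriction.

Keep embryo age, volume and lamp distance constant, and include a covered, treated sample at the same temperature. Light release has not been characterized quantitatively, so test several exposures and compare with untreated embryos before presenting these speeds as normal.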